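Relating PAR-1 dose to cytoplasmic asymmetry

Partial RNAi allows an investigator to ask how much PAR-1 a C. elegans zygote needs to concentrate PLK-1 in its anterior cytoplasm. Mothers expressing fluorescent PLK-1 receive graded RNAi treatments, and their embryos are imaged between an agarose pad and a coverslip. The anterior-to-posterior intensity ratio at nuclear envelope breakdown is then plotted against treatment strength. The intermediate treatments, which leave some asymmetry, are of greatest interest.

Those intermediate embryos may also be the most vulnerable to the mount. Compression during polarity establishment can make a weakly polarizing zygote give variable results while barely affecting a normal one. A uniform mounting procedure can therefore still distort the curve.

Use embryos that polarized in utero. Prepare the pad beforehand, mount directly after dissection, and determine the stage at coverslip contact without fluorescence. At every dose, admit only zygotes between the onset of maternal pronuclear migration and envelope breakdown. The criterion "two pronuclei that have not met" is too loose, because it includes embryos still establishing polarity. Replace young or uncertain specimens by further dissection, and never age them on the slide.

Compute (A − B)/(P − B) from midplane anterior and posterior means, A and P, and untagged background, B. Within each dose, graph this against mounting stage. If the earliest admitted embryos differ in level or dispersion, delay the cutoff throughout and repeat with new specimens. This check matters because the practice derives from one par-1 allele, and its extension to RNAi is an inference.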